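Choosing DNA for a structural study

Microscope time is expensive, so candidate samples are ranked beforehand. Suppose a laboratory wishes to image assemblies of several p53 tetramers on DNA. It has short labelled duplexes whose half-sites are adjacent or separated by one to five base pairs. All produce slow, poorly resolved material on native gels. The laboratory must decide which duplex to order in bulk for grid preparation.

The choice depends on which duplex best occupies the larger assemblies. Total shifted signal pools complexes of different sizes, while a protein ladder may contain no DNA at all.

A single denaturing gel supplies size and occupancy together. Mild glutaraldehyde treatment leaves short duplexes associated with p53 in SDS, although duplex DNA is itself a poor substrate for the fixative. Incubate each candidate with protein for 15 minutes at 25°C, fix at 0.025% for 20 minutes, and separate the unheated samples on a 4–12% MOPS SDS gel at 4°C. Image the label before staining the protein. The single tetramer appears around 260 kDa, with the double tetramer 200–250 kDa above it. For each lane, calculate:

R = double-tetramer dye signal / single-tetramer dye signal.

Expect roughly 0.6 for adjacent half-sites, 0.4 for a one-base-pair spacer, and a quarter or less for longer spacers or nonspecific DNA. Choose a duplex with high R that withstands nonspecific competition. R is not an affinity, since the retained fraction is unknown, and geometry remains a question for the microscope.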